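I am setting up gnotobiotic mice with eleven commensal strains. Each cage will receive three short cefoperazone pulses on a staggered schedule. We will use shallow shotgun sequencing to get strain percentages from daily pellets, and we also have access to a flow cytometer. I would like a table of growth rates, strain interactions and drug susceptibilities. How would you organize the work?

Book the cytometer for every sampling day. Shotgun percentages hide total load just as amplicon percentages do, and a Lotka-Volterra fit to their log-ratios treats that load as unchanging. If your pulses move it greatly, the growth column could have essentially nothing in common with an absolute-abundance fit, even with interactions in fair agreement and susceptibilities in better agreement still. With only one mouse dataset behind that pattern, your own comparison matters.

First, count stained cells from weighed pellets using counting beads. Divide each cells-per-gram value by the overall mean, and calculate the variance of the results.

Second, choose the denominator strain. It should never disappear and should have the flattest log percentage. For susceptibilities, switch to the strain that moves least during pulses. This can perhaps recover the direction of strong absolute effects, though weak ones may be missed and the support is slight. Confirm directions with your counts, and don't look to this choice to fix growth.

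Third, repeat the fit with mice withheld and over a grid of growth and interaction penalties. Percentages have a fixed sum, so the penalties govern how those two classes share the change. Exclude coefficients that flip sign or reorder.

Fourth, multiply strain fractions by the scaled counts and fit the absolute model. Use ridge throughout, because elastic net could select different coefficients in the two models. Subtract the denominator strain's parameters from the others, then calculate one between-model correlation per parameter class. High correlations tell you only that the models are consistent.

Now fill in the table. If the variance is roughly 1 or greater, omit the log-ratio growth rates. If it is lower, expect good agreement for interactions and susceptibilities, but the cutoff is too crude to vouch for growth. In either case, include a class only when it is stable and agrees with the count-based fit. Should counting fall through, tabulate just the stable interactions and susceptibilities, marked as relative to the denominator strain.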